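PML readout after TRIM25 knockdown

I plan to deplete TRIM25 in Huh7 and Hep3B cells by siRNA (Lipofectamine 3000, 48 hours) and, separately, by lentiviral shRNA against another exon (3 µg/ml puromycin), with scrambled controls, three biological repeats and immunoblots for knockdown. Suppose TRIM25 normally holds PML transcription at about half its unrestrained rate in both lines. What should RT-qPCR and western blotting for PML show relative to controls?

Both siRNA and shRNA supply a guide strand that directs Argonaute to cut TRIM25 mRNA, after which the existing protein declines through turnover and cell division. As TRIM25 falls, its restraint on PML transcription lifts. With an unchanged decay rate, steady-state mRNA is proportional to transcription, so going from half the unrestrained rate to the full rate doubles it.

Guides can also repress partly matching transcripts, so could PML move for that reason instead? Such effects depend on the guide's sequence, and your reagents target different exons. To mimic or mask the response throughout, two unrelated guides would each have to hit something that shifts PML in the same direction, in both lines. That is too unlikely to change the prediction.

RT-qPCR should therefore show PML mRNA rising to nearly twice the scrambled control level in both Huh7 and Hep3B, with either method. That means a normalised Ct up to about one cycle earlier. Residual TRIM25 will trim the increase: if repression scales with the protein remaining, a 70–90% knockdown gives roughly 1.7- to 1.9-fold.

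The western blots should show a weaker TRIM25 band and stronger PML bands, usually several because of its isoforms and SUMO modification. Expect total PML to rise by roughly 1.5- to 2-fold, with the 48-hour siRNA samples possibly a little behind the selected shRNA cells, which have had longer to accumulate protein.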